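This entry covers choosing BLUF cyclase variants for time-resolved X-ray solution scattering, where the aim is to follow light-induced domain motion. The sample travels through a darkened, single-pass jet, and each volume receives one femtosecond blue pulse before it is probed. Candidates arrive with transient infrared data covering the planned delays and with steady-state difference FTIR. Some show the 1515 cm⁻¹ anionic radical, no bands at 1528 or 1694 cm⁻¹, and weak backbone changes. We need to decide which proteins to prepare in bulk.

1. Rank candidates by light-state yield per pulse, and leave out those that stop at the anionic radical. Use the 1694 cm⁻¹ amplitude divided by the initial flavin bleach, expressed relative to wild type. This corrects for differences in how much protein was excited and estimates the quantity on which the scattering signal depends.

2. Confirm that the run uses the standard jet arrangement. Stalled-looking spectra can mislead when the question is catalysis under continuous light, because repeated excitation can accumulate a rarely formed state, and protein already active in darkness drops out of difference FTIR. Here each molecule meets one pulse, so nothing accumulates. Any pre-activated protein also cancels from the laser-on minus laser-off scattering. The ordinary reading of the spectra is therefore the right one, and selection needs no continuous-light kinetics or search for a red shift.

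3. Check the wild-type infrared reference from the same session. It should show a clear light-state band at comparable concentration and pulse energy. Otherwise, a missing band in a variant could reflect poor beam overlap or noise.

4. Estimate the collection time for each remaining candidate. Signal scales with the fraction switched, while random noise falls with the square root of the number of shots. For the same structural change, a relative yield y requires about 1/y² times as many shots, so half the yield costs about four times the sample and beam time.

5. Prepare wild type and the candidates that fit the allocation. Among those with similar yields, favor clear FTIR backbone bands, since these indicate that the flavin reaction leads to a change in the protein.

6. Record the reason for each exclusion as "Light-state yield is too low for single-pulse scattering." That wording tells later users exactly what was judged.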